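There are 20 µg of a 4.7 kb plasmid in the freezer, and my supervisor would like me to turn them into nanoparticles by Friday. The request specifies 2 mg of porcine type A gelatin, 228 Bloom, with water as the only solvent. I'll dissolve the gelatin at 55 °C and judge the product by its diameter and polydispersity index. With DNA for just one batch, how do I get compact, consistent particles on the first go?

Most people would pipette the plasmid into the gelatin straight off the heat, reasoning that melted chains should bind best. But my amounts come to 100:1, and at that ratio in water this gelatin and plasmid form particles more than twice as big at 55 °C as at 37 °C or room temperature. They are far less uniform, too. I'd be spending my only aliquot on the poorer product.

Perhaps chains that have lost their helices pack loosely around DNA, or perhaps spare gelatin bridges the complexes as the tube cools. I don't have to decide, since cooling beforehand works in either case. Nor do I need to split my DNA across a temperature comparison.

The protocols that return the tube repeatedly to 55 °C are stabilizing finished particles, so they give me no reason to mix hot.

I'll dissolve the 2 mg at 55 °C, then hold gelatin and plasmid separately in a 37 °C block until both have equilibrated. Only then will I combine them, vortex for 1 minute at maximum speed, and take the reading.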